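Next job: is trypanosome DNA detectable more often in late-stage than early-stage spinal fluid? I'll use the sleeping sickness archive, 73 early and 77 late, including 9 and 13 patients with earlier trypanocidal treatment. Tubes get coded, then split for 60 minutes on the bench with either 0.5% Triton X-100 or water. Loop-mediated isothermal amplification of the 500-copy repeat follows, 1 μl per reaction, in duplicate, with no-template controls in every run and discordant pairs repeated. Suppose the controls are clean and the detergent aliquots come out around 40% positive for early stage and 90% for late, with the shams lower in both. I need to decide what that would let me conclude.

The amplification can only detect target that makes it into the 1 μl sample. Trypanosomes are often sparse in spinal fluid, so while they remain intact, most microlitres may contain none. Triton lyses them and lets their DNA, with its 500 repeat copies per genome, disperse through the aliquot, improving the chance of sampling some. Lower positivity in the water shams fits that mechanism.

The detergent results would be about 29 of 73 early samples and 69 of 77 late samples. The assay also detects DNA from dead parasites, so could leftovers in previously treated patients account for these positives? There are only 22 such patients against about 98 positives. Even if every one tested positive, removing them would leave 20 of 64 early samples (31%) and 56 of 64 late samples (88%). In the case that narrows the gap most, with all 13 treated late patients positive and all 9 treated early patients negative, the untreated rates would still be 45% and 88%. Earlier treatment cannot explain either the bulk of the positives or the difference between stages, so I'll keep those patients in.

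The overall gap is 50 percentage points, with a rough 95% confidence interval of 37 to 63, far beyond sampling noise. Coding protects against biased reading, clean no-template controls argue against reagent contamination, and repeating discordant duplicates steadies the borderline calls.

I could conclude that trypanosome DNA is detectable much more often in late-stage than early-stage spinal fluid in this archive, a little over twice as often with detergent, and that detergent pretreatment improves detection in both stages. I'll report the two proportions with their intervals, compare stages with a chi-squared test, and use McNemar's test for the paired detergent and sham aliquots.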